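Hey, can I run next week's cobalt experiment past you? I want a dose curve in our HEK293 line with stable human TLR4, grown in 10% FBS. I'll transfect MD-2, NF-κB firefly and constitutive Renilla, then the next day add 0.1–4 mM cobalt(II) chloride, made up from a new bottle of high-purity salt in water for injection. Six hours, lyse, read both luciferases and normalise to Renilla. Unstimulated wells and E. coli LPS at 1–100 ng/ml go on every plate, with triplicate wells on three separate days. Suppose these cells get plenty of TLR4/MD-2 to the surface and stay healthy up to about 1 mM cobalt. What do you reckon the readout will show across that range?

Cobalt(II) can activate human TLR4/MD-2 directly, through receptor histidines that promote dimerisation, typically at a few hundred micromolar. The necessary components are present here, and six hours is enough for NF-κB to drive substantial firefly expression.

The first question is whether the medium uses up the metal. Ten percent FBS supplies roughly 40 µM albumin, which could bind a sizeable share of a 100 µM dose but little of 1 mM. Amino acids bind more, though exchangeably, and phosphate at about 1 mM can precipitate cobalt at the higher doses. These effects should shift the curve and flatten its top, but the effective concentrations usually quoted already refer to culture medium.

Endotoxin could mimic the response. However, 1 mM cobalt chloride hexahydrate is about 0.24 mg/ml, so delivering even 0.1 ng/ml LPS would require roughly 0.4 ng per milligram of salt. That is unlikely with fresh, high-purity salt in water for injection.

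The ratio could also move because Renilla changes through toxicity or cobalt's hypoxia-like effects. While cells remain healthy, six hours should produce only modest drift against a pool of Renilla accumulated since the previous day, too little to imitate a severalfold induction. Above 1 mM that assurance weakens, and the raw counts will show it.

The likely readout is a real, dose-dependent rise in firefly over Renilla: near baseline at 0.1 mM, clearly elevated by roughly 0.25–0.5 mM, and highest or levelling off around 1 mM. A severalfold induction, probably below the maximal LPS response, is a reasonable rough expectation. At 2–4 mM, expect a plateau or decline with noisier ratios, and leave points with collapsed Renilla out of the fit. The experiment is sound as planned.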